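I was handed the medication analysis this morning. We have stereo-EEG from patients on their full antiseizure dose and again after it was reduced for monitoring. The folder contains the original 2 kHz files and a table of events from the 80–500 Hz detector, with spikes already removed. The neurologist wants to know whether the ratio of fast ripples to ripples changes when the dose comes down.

First I need each event's peak frequency from the original files, searching well below 80 Hz. A short, strong 68 Hz burst spills into the detection band and survives spike removal, and its filtered spectrum would put it in my denominator. If a fifth of my supposed ripples are gamma, the ratio comes out a fifth too low. Worse, if the dose alters gamma, I could report a change involving neither ripple class.

I'll deal with mains noise, take one unfiltered second around each event, and read its Stockwell spectrum (Gaussian window, standard deviation 1/f seconds) at the filtered envelope's maximum. I'll search 60–500 Hz and require a clear trough separating the peak from slower activity.

Peaks under 80 Hz get their own gamma column. Ripples run from 80 to under 250 Hz and fast ripples from 250 to 500 Hz, including second peaks. If frequencies bunch at my floor, I'll lower it where line noise allows.

Then I can compare ratios within patients, showing all three rates at both doses.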